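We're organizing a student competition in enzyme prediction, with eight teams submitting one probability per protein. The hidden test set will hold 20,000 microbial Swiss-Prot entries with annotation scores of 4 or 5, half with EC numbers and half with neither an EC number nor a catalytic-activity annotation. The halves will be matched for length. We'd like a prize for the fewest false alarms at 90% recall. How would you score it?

Look at how the answer key says "no": it does so whenever nobody has entered "yes" in a particular place. Any key built like that can mark right answers wrong, and it takes most from the contestants who are best at spotting the omitted cases.

A team's apparent rate will be (1 − c)f + cs, where c is the share of negatives that are enzymes, s is the fraction of those it flags, and f is its true false-positive rate. If c were 10%, a team with f = 2% and s = 70% would score 8.8%, and lose to one with f = 4% and s = 30%, which scores 6.6%. Equal recall doesn't guarantee equal s.

Those two missing annotations don't make a protein a nonenzyme, however full the rest of its entry. Before opening submissions, grade every negative from the newest release. Screen first for inhibitors, pseudoenzymes and noncatalytic subunits. Then use "enzyme" for explicit catalytic annotation, including Gene Ontology terms, "likely enzyme" for name or family evidence, "nonenzyme" for a recognized noncatalytic role without catalytic evidence, and "uncertain" for the rest. Compare each team's calls across grades, and award the prize on supported nonenzymes, publishing alongside it the ranking with uncertain proteins included.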